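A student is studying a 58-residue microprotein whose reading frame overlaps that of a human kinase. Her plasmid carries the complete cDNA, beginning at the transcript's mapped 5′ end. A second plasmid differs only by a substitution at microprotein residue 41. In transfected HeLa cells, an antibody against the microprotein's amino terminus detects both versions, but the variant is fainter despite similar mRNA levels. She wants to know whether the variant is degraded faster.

Begin with how a band arises. Let m be the amount of mRNA, r the rate at which ribosomes load onto each message, and f the fraction that initiate at the microprotein's start. With a degradation constant k, protein accumulates until synthesis balances loss:

P = m × r × f / k.

A faint band at equal mRNA can therefore reflect either less synthesis or faster decay. When an internal ORF is cloned with only its Kozak context, f can fall because native upstream sequence that helps start recognition has been removed. That would call for rebuilding the leader.

Here, both inserts begin at the native 5′ end. No upstream sequence is missing, and the substitution lies far from the start, so an ordinary chase is the right experiment.

Blocking synthesis with cycloheximide leaves P(t) = P(0) × exp(−kt). Collect a time course, quantify bands within the blot's linear range, and plot ln[P(t)/P(0)] against time. The slope is −k, and the half-life is ln(2)/k. A consistently shorter half-life across independent transfections supports faster degradation.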